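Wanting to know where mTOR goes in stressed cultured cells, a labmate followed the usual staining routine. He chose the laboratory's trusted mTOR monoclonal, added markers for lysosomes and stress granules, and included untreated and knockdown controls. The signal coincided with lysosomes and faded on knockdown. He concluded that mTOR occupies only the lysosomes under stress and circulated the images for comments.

Antibodies against mTOR differ in which of its populations they make visible. The standard clone, 7C10, shows the lysosomal one, while granule staining calls for another reagent, such as sc-1549-R. His images therefore establish that mTOR is on lysosomes but leave the granules an open question. The knockdown does not close it, because a pool that was never stained has no signal to lose.

He should repeat the experiment with duplicate coverslips in every condition. One should carry 7C10 plus LAMP1, and its partner should carry the granule-detecting antibody plus TIAR or G3BP1. The shared rabbit host prevents simply mixing the two named antibodies. Lacking a proven granule reagent, he can try antibodies to several mTOR epitopes on cells given arsenite.

Each stain should be judged against its own local cytoplasm, without comparing brightness between antibodies. Raptor provides a useful cross-check, since granules containing Raptor but apparently no mTOR cast suspicion on the antibody. These patterns are known only qualitatively, from paraformaldehyde and Triton preparations, so he should verify them in his conditions and extend his knockdown control to the new antibody.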